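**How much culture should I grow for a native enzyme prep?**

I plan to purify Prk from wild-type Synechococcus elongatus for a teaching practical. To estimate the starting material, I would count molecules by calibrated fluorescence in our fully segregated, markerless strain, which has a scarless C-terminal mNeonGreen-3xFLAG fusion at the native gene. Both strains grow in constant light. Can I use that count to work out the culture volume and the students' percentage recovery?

**Best answer**

Your wild-type cells will contain more Prk than that count suggests. In S. elongatus under constant light, Prk with this tag is only about half as plentiful as the untagged enzyme, even with a scarless edit. You would grow roughly twice the culture you need, and the students' recoveries would look twice as good as they were.

Start with native copies per cell = 2 × tagged copies per cell. The volume to grow is then the number of molecules you want divided by (native copies per cell × cells per litre × expected fractional recovery).

That factor of two is a working guess for your particular strain, which could have no deficit or a much deeper one. For trustworthy recovery figures, blot serial dilutions from matched replicate cultures of both strains with an antibody against native Prk. Normalize to total protein, and divide your count by the tagged-to-wild-type ratio unless it is close to one.

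Size a pilot prep from the doubled count, and run the blot before you write the answer key.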